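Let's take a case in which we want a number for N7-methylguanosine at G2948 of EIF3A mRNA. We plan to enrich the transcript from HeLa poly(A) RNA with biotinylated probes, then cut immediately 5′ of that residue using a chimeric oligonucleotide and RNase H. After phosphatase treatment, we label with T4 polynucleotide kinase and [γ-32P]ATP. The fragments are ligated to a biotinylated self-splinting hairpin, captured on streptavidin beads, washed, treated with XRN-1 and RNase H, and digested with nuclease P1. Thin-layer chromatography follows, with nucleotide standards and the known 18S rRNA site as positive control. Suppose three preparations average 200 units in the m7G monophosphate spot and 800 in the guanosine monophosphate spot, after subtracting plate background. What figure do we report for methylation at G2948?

I start with what puts radioactivity into a spot. Kinase labels the free 5′ hydroxyl at the cut, and nuclease P1 later releases that residue as a labelled 5′ monophosphate. Each molecule contributes one label whether the base is G or m7G, so the intensities compare directly.

Could the m7G come from the cap, which every EIF3A molecule carries? To matter, it would have to supply a fair share of the 200 units. But cap m7G is joined through its 5′ position to a triphosphate bridge, which phosphatase does not open, so there is no hydroxyl for the kinase. Nuclease P1 also leaves that bridge intact, giving an unlabelled cap dinucleotide. I can dismiss the cap.

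What about labelled ends from other RNAs? These would have to survive transcript enrichment, sequence-dependent ligation, washing and XRN-1. Internal m7G is rare, so stray ends would mostly add ordinary nucleotides and lower the ratio slightly. Even if 100 of the 800 G units were background, the answer would only move to 22%. With the transcript enriched first, I see no reason to expect much more, and strong A, C or U spots would warn me of it.

I also wonder about losing m7G, which ring-opens in alkali and depurinates with heat and acid. Short enzyme incubations near neutral pH should cost little, and losing a tenth would again mean a true value of about 22%. The nearly fully modified 18S site, carried through the same steps, would expose a large loss.

Provided that control behaves as expected, I would report 200/(200 + 800), or about 20% m7G at G2948, with the spread across the three preparations.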